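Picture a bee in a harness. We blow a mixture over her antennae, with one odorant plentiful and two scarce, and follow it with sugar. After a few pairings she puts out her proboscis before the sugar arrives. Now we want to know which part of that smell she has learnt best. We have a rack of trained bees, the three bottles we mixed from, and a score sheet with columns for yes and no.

Use those bottles as they stand, and you may tick yes all afternoon. A strong smell can release the reflex from a feeble memory, and an excellent memory earns only the same tick. So make the task harder. Take the lowest concentration in your training mixture, divide by about ten, and present every odorant at that level, having checked that other bees can learn each one so diluted. Expect poorly learnt odorants to lose their responders while a well learnt one keeps pace with the mixture.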